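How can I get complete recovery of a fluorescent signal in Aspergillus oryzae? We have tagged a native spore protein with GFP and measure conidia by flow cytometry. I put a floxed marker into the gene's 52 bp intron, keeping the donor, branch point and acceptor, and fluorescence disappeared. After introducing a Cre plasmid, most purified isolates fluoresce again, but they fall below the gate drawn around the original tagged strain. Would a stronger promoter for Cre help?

More Cre will not help if those isolates have already excised, so genotype them first. Combine two primers outside the insertion with one inside the marker. A lone product matching the original allele plus the scar indicates clean excision, while an additional cassette band suggests mixed nuclei.

If they are clean, suspect the location. The remaining loxP adds at least 34 bp to your tiny intron, and can lower expression considerably without touching a splice signal. Its inverted repeats might fold and disturb splicing, although that explanation is untested. Your gate would then reject real excisants.

Rebuild with the marker roughly 7 bp ahead of a reliable start codon, retaining every native base. Keep both loxP sites in the same direction, minimise linker sequence, and make sure the remnant supplies no start codon. The cassette can keep the gene off by separating it from its promoter, yet excision there can give nearly normal expression.

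Reports from different labs disagree and the evidence is sparse. Run several verified excisants, the original tagged strain and the dark parent at matched ages before redrawing your gate.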